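A dish in which few cells light up a foamy virus reporter may be misread as barely infected. The reporter responds only when the virus makes its activator, Tas. Many infected cells make none, probably because their viral genomes are inactive or damaged, and so they escape the count.

A bacterial lawn without plaques invites the same mistake. To clear a visible spot, a phage must reproduce and also spread through agar over successive cycles. Some achieve only the first, as rising numbers in broth reveal. Each assay reports just those positives that clear a further hurdle.

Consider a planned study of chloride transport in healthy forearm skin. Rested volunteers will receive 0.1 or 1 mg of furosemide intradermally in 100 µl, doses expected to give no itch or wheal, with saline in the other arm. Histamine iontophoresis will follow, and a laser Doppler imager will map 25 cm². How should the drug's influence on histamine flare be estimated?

The pretreatment seems inactive only by criteria with hurdles of their own. Increased blood flow is the counterpart of infection, and conscious itch and visible swelling are the counterparts of fluorescence and plaques. Vessels may widen without them, perhaps through nerve activity too weak to feel. A simple comparison of arms would then overstate the histamine response under furosemide.

Symptom-free sites can flare substantially. Working figures are 3 cm² for saline, 4.5 cm² for the lower dose and 6.5 cm² for the higher, although mixed results between laboratories make a local check necessary. Measure each injection alone, scanning at baseline and once a minute for ten minutes. Then, at matched delays, estimate (drug with histamine − saline with histamine) − (drug alone − saline alone), treating it as approximate where flares overlap.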